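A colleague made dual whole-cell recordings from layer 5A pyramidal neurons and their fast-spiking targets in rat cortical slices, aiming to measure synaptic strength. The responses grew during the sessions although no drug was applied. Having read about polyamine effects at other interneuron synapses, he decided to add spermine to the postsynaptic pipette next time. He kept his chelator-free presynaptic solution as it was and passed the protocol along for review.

Spermine is unlikely to help, and related synapses cannot establish the mechanism, since even the layer 2/3 equivalent behaves differently and stays steady. In layer 5A, limited evidence points to presynaptic dialysis raising release without any chelator. Responses roughly double within half an hour, while failures and paired-pulse ratio decline.

He should locate the change first. After at least 45 minutes, he should keep the interneuron and patch a new connected pyramidal neuron. In other pairs, he should exchange only the interneuron. If only a new pyramidal neuron restarts the climb, the source is probably presynaptic.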